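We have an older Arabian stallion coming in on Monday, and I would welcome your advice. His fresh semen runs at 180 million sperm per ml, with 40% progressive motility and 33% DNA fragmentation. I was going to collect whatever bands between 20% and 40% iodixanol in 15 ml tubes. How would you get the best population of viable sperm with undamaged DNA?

Put the semen in a 30% middle layer. Dead and fragmented sperm float on 40% too, but they tend to sink in 30% (1.163 g/ml), where intact sperm rise.

Mix 0.5 ml gel-free semen, 0.5 ml warm extender and 1 ml of 60% iodixanol. Layer this above 2 ml of 40% and beneath 2 ml of 20%. Give it 20 minutes at 1,000 × g, discard the surface band, and take the 20%/30% interface. Expect to keep roughly a fifth. Evidence is limited, so recheck that fraction's fragmentation and viability.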